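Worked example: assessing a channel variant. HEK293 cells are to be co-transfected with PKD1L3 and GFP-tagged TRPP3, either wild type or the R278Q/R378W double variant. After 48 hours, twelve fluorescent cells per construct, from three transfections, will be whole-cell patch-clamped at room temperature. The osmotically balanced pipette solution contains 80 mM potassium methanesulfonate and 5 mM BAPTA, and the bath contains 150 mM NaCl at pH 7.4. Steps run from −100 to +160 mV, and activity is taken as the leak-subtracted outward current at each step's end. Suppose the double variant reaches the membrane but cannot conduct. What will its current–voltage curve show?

Your readout treats whatever survives leak subtraction as TRPP3 current. That works when the host membrane is electrically passive, or when the expressed current dwarfs everything else. With a nonconducting variant in HEK293 cells, neither condition holds.

These cells have native voltage-gated potassium channels, and your pipette supplies 80 mM potassium with no blocker. Steps to +160 mV will open them under a very large outward driving force. Leak subtraction removes only the linear component, so their sustained current remains. BAPTA suppresses calcium-activated currents and methanesulfonate limits inward chloride current, but neither removes this potassium conductance. Even 2 to 5 nS would give roughly 0.4 to 1 nA at the top step, which is easily mistaken for residual activity.

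I would therefore expect an outwardly rectifying curve, near zero at negative voltages and rising from around −20 to 0 mV to hundreds of picoamps or more. It will probably be smaller than wild type, making a dead channel look partly functional. Record cells expressing PKD1L3 and GFP alone under identical conditions, since the variant should match them. Replacing internal potassium with caesium will reduce the background, and inward tail currents on repolarisation should distinguish TRPP3 more cleanly.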